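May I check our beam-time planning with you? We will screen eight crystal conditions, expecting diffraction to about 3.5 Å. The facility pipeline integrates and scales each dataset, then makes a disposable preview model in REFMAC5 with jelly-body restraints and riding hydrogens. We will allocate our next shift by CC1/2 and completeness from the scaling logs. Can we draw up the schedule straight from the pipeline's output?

Your pipeline includes a setting that adds no parameters, and such settings can nevertheless move a score. This one does: in REFMAC5 at worse than 3 Å, riding hydrogens usually raise R free by around half a point, for an unknown reason. That is why they are best omitted by default from REFMAC5 refinement at this resolution, and your previews may well be affected.

To mislead you, though, the effect must reach a number that you act on. CC1/2 and completeness are calculated from the measured reflections before any model is refined, so nothing REFMAC5 does can change them.

Leave the pipeline as it is. Rank the eight conditions from the scaling logs, comparing them over the same resolution range, and give the shift to the best.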